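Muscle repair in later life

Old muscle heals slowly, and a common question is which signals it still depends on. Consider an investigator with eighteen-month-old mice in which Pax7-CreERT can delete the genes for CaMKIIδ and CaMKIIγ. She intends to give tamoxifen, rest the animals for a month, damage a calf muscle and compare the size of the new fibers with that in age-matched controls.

A month's rest cannot guarantee a knockout. Preliminary evidence indicates that dormant satellite cells can hold CaMKII for at least three months after losing its genes, which would hide a defect. She should use the first injury to dilute that store through proliferation, treating controls identically. After complete regeneration, she should verify protein loss by western blot of myoblasts from a separate cohort's repaired muscles. Only then should she reinjure the same muscle, measuring fibers 14 days afterward. Young mice are given eight weeks to recover, but dosing and recovery both need piloting in old ones.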